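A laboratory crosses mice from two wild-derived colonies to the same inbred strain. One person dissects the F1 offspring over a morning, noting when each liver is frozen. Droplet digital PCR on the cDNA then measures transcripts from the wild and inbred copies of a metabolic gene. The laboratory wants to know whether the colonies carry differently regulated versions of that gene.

Write each allele's abundance at time t as a shared factor S, covering influences such as RNA yield, multiplied by its own response:

W = S × 2^(a + bt), and I = S × 2^(c + dt).

Dividing gives log2(W/I) = (a − c) + (b − d)t.

S disappears, but time remains whenever the alleles respond unequally, as they may to the circadian clock. Averaging within colonies, with a common slope, gives:

Observed difference = true difference + (b − d) × difference in mean collection time.

A simple comparison can therefore create or conceal divergence, however precise the instrument. Alternating colonies during dissection brings the final term close to zero.

Plot colony against time. If they overlap, fit log2(W/I) = colony + time with precision weights, adding any blocks and, if numbers allow, a cubic curve. Compare adjusted and unadjusted estimates. Drift can rival population differences in field plants, but it may be smaller indoors, so inspect your own slope.

If one colony was finished before the other began, adjustment requires extrapolation. Call the result confounded and repeat with alternating dissections.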